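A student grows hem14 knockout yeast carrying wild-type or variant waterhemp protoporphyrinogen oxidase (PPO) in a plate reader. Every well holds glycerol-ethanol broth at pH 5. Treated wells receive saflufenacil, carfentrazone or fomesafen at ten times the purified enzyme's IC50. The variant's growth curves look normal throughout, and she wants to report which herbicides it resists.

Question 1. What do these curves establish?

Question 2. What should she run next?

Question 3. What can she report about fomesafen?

Answer 1. Stopping intact yeast can take hundreds of times the enzyme IC50, and the favorable pH differs between herbicides. Her curves therefore cannot establish resistance.

Answer 2. She should titrate wild type at pH 3 and 6, then compare strains wherever it barely grows. Starting points are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. These agar values need rechecking in broth.

Answer 3. She can report nothing unless it stops wild type. Despite its potency, fomesafen may fail at both pH values, requiring enzyme or plant assays.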